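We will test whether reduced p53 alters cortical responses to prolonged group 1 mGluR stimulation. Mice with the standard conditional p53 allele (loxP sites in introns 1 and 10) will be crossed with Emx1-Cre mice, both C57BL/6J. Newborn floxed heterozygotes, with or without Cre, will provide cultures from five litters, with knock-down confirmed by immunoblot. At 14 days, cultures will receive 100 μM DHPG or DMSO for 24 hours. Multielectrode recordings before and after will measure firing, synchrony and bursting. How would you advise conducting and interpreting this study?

The design is sound, and its main test should be the genotype-by-treatment interaction. Split each pup's culture between DHPG and matched vehicle, plate at equal density, and analyse blind. Express firing, synchrony and bursting relative to baseline, report the raw baselines too, and model pups within litters so that electrodes are not counted as replicates.

Cre-negative littermates are suitable controls because the intronic loxP sites leave p53 functional, and vehicle cultures capture drift over the day. Expect a partial reduction on the immunoblot, since one allele remains and interneurons are spared. An interaction would indicate that the response depends on p53 dosage in Emx1-lineage cells, which include excitatory neurons and some glia.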